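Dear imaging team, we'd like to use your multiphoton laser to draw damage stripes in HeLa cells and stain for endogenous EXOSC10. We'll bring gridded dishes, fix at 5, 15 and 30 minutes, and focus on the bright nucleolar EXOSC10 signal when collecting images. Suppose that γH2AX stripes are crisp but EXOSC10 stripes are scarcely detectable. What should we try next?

Missing the right moment would be most people's first guess, but your series includes 30 minutes, when EXOSC10 is known to be at laser damage.

Your focusing landmark suggests another explanation, which is that the protein is heavily concentrated away from the target. Any such depot makes dim structures difficult to pick out, and probably starves them of protein too. With the nucleoli acting as that depot, you could abandon a real response as undetectable.

We would next try releasing EXOSC10 into the nucleoplasm. Add actinomycin D to 40 nM one hour before each dish goes under the laser, and keep it in the medium on the stage. This makes stripes prominent in BrdU-sensitized HeLa cells irradiated at 365 nm. Our laser may produce a different mixture of lesions, so treat it as a pilot: bring an untreated dish to irradiate, and a treated one to leave unirradiated for checking release and background γH2AX.

If the protein disperses and stripes remain weak, please don't raise the concentration. The low dose acts mainly on RNA polymerase I, and one high enough to inhibit polymerase II impairs recruitment itself.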